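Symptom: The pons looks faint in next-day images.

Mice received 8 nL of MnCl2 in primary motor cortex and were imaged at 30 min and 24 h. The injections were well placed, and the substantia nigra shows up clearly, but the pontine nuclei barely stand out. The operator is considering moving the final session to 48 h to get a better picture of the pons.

Remedy: Add a 6 h scan before trying a later one. At around 5 mm/h, manganese can reach the pons within a couple of hours. A nanoliter deposit is almost spent after a day, so direct targets may already have dimmed, however remote they are. The nigra can go on brightening, possibly fed through the striatum.

Compute 100 × (S(t)/S(30 min) − 1) from normalized regional means at both delays. A pontine drop alongside a faded injection site supports this explanation. Verify it, since the pattern is provisional outside cingulate cortex.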